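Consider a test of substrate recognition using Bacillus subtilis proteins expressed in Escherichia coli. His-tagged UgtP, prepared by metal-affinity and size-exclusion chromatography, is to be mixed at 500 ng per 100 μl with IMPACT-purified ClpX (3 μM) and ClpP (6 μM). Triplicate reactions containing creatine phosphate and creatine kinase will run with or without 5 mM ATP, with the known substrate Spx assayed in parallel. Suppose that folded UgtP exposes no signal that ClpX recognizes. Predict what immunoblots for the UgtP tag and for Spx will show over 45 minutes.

The detail to notice is that this UgtP is a tagged, recombinant protein. ClpX recognizes short, exposed peptide sequences, often at a terminus, so an added tag or a misfolded region could in principle supply a signal that native UgtP lacks. The protease is also in excess. At roughly 44 kDa, 500 ng of UgtP in 100 μl is about 0.1 μM, while the stated concentrations, taken as monomers, give about 0.4 to 0.5 μM assembled ClpXP. Even slow recognition could therefore show up as a fading band.

For that to happen, however, either the tag must act as a degradation signal or a substantial share of the preparation must be misfolded. A run of histidines does not resemble the signals ClpX favours, such as the Ala-Ala ending of the ssrA tag, and does not ordinarily make a stable protein into a substrate. Size-exclusion chromatography removes aggregates, where most misfolded material would be. If a few percent remained and were degraded, the loss would fall within the normal scatter of an immunoblot. Excess enzyme does little to a protein it cannot engage, and ClpP alone cannot admit a folded protein through its narrow pore.

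The UgtP band should therefore stay at full length and at essentially its starting intensity throughout the 45 minutes, with or without ATP, in all three replicates. Spx should decline progressively when ATP is present, with creatine phosphate and creatine kinase sustaining the supply, and should remain steady without ATP, because ClpX needs it to unfold substrates and feed them into ClpP.

The ATP-dependent loss of Spx shows that the protease is working. Beside that control, the unchanged UgtP band means that ClpXP alone does not degrade folded UgtP under these conditions.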